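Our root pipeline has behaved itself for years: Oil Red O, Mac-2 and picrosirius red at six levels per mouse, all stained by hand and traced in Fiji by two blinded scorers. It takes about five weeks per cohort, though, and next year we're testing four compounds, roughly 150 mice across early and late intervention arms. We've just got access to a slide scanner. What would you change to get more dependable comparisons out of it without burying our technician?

I'd replace most of the tracing with scanning and supervised analysis in QuPath, and change one stain.

1. Validate on an old cohort first. Scan 20 to 30 mice spanning early and advanced lesions, and check Bland-Altman plots against your manual scores for bias with plaque size.

2. Measure macrophage content with CD68. Mac-2 labels a subset whose share tends to fall as plaques advance and can rise with treatment, so it could hide a benefit, especially in your late arms. If you keep Mac-2, co-stain and report the double-positive fraction of CD68 cells separately. Spot-check overlap with smooth muscle actin, since smooth muscle cells can acquire CD68.

3. Have one blinded person outline plaques, then let pixel classifiers measure the stains. The second scorer need only repeat a random 15 to 20%.

4. Keep six levels for Oil Red O. If your old data give the same conclusions with three levels for immunostaining and picrosirius red, you save a third of the sections to stain.

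5. Balance every staining run across compounds, controls and sexes within an arm. Include reference sections, and put batch in the analysis.

6. Lock the scan settings and scan Oil Red O within a few days. If you read picrosirius red under polarised light, check the scanner can do that, or keep it on the microscope.

7. Fix the primary endpoint beforehand, with the mouse as the unit. Sharing controls within each arm, where vehicles allow, suits roughly 23 controls and 13 per compound with Dunnett's test, but check power against your historical variance.

If staining then becomes the bottleneck, send the immunostaining to a core autostainer, switching before the study starts.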